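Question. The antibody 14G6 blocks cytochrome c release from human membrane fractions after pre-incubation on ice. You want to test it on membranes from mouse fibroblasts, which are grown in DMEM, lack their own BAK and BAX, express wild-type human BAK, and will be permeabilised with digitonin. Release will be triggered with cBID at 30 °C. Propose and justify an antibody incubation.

Model answer. Moving a method between species raises the possibility that conditions suited to one target will handicap another. That requires targets with different needs. Mouse BAK is such a case: it binds 14G6 slowly, possibly because a loop must move, so the antibody appears inactive unless pre-incubated at 30 °C before activation.

Here, however, only the host cell is mouse. The protein being bound is human BAK, for which ice is already suitable, and no slower ortholog is present.

I would therefore use the ordinary cold incubation, starting with 5 µg antibody per 50 µL of membranes for 30 minutes on ice. I would then add cBID, transfer to 30 °C, and compare release with the usual antibody-free and activator-free controls.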